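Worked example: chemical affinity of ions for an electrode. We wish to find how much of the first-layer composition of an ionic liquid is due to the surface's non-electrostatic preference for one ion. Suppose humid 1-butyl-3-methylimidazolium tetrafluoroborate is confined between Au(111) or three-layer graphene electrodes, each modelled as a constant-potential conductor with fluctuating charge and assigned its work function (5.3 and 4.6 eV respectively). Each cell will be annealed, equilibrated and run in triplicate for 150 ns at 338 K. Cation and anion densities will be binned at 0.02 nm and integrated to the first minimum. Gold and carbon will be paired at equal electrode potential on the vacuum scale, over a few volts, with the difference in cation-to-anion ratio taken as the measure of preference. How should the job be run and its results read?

Your final ratio starts with the imposed potential, which sets the electrode charge, which in turn draws in counterions. Chemical preference acts on top of that, so the subtraction isolates it only if the electrostatic contribution is the same on both surfaces.

The charge depends on the distance from each surface's potential of zero charge. Your work functions put those potentials about 0.7 V apart, before interfacial dipole corrections, so at equal vacuum-scale potential gold is more negative than carbon. With a rough capacitance of 5 to 10 µF/cm², the mismatch is 3.5 to 7 µC/cm², or 0.2 to 0.4 elementary charges per square nanometre. The first layer holds only about three ions per square nanometre, so compensating that charge could shift the cation-to-anion ratio by roughly 15 to 30%, and more with overscreening. That could match or reverse the preference you want, and would appear even with chemically identical surfaces.

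The ions are then counted out to the first minimum. Cations and anions have different minima, and a cation that tilts can move its centre across the boundary while its ring stays adsorbed. Water also takes up some space and screens some charge. These are probably smaller effects, which you can follow by keeping ring positions, orientations and water counts.

As planned, the comparison will make gold look more cation-loving through charging alone. Keep the constant-potential runs, but record each electrode's mean charge per area and compare compositions at equal surface charge density, interpolating or adding voltages as necessary. The difference at zero charge is your cleanest measure, and differences at other matched charges show how the preference changes with polarization. Simply subtracting 0.7 V is insufficient because capacitances and interfacial dipoles also differ. Read what remains as gold's preference relative to carbon within your force field, including any difference in image attraction.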